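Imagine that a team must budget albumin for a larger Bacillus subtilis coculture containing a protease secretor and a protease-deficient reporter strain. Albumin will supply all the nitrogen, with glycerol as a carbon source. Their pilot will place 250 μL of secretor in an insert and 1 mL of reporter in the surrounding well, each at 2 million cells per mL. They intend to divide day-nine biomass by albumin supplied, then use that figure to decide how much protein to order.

**1. What should change before the pilot is used for budgeting?**

The secretor should go in the large well. First note that nitrogen is available only through its enzymes. Then count cells as density times volume across both compartments. The plan has 2 million reporters and 0.5 million secretors, so the non-producer share is 2/2.5, or 80%.

On albumin, Bacillus non-producers lower yield at a fixed endpoint, and this share can leave both strains without measurable growth at nine days. The team could then grossly overorder or abandon a usable feed. Exchanging positions gives 20%, where both should grow well in static culture at 30°C, though possibly to a lower yield than secretors alone.

**2. Would a low day-nine value prove that the mixture converts albumin poorly?**

It would not. The probable explanation for a stall is that reporters take the released nutrients while secretors alone pay to release them. But reporters could instead exhaust the carried-over nutrients needed for starting growth, leaving secretors lagging or dormant as spores. Lasting loss and delay both remain possible.

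The collapse is known for one Bacillus background on one protein, and the picture differs between labs. Some mixtures of other microbes close the gap late or outproduce pure secretors. The team needs to check its own strains.

**3. How should the team obtain a figure it can order from?**

Fix the secretor inoculum in the well. Set up replicate inserts with cell-free medium or 2, 8 and 32 million reporters per mL, giving 0, 20, 50 and 80%. Run these at high and low albumin, alongside controls on 0.5% glutamic acid and 0.5% glycerol. Track all to their plateaus, retaining flat cultures long after secretors alone level off. This measures any yield penalty but does not explain it.

Control failure calls for a search for antagonism or setup faults. Otherwise, the team should keep a ratio that keeps pace, lengthen the run if it catches up, or raise the secretor share if it stays low. It should then estimate the order as target biomass divided by plateau biomass per gram of albumin, using the ratio and concentration it will actually run.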